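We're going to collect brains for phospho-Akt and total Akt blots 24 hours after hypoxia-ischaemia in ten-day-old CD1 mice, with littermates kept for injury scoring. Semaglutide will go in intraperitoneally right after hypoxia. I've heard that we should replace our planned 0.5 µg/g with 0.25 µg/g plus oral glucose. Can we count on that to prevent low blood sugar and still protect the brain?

Yes. In those pups, with that timing, a single 0.25 µg/g injection plus 2 mg/g oral glucose prevents hypoglycaemia, and protection is comparable to exendin-4's. With your original dose, you would be blotting brains from animals still hypoglycaemic at collection, on a regimen that doesn't improve injury scores.

Make both changes together. Start the glucose when you inject, and time any repeats from blood readings, taken at 30 minutes, 2 hours and 24 hours. Feed your injured vehicle controls glucose too, and run their lysates beside the treated samples.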